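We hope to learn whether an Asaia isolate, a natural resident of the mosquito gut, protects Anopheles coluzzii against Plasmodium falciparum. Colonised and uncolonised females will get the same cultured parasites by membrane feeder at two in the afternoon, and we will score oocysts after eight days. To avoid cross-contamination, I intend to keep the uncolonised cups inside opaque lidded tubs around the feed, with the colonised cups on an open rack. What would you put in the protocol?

Keep the groups apart, but in matching tubs. Compared with standard lighting, a dark enclosure before, during and after the infectious meal makes A. coluzzii more likely to be infected and increases their oocyst numbers. Feeding at the same hour does not remove this, and it occurs without a detectable change in meal size. Your uncolonised females could thus carry more parasites because of their tubs, and Asaia would get the credit for a confounded comparison.

1. Give each group its own tubs of one type, with tubs from both groups on every shelf.
2. Close and open them on one timetable, and cover all cups alike during feeding.
3. Choose one regime for the entire experiment. Clear tubs under ordinary light are fine if controls are adequately infected. If they are too weak, give both groups three hours of darkness first, foil while feeding and about 18 hours in opaque tubs, then 12 hours light and 12 hours dark.
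4. Repeat over several feeds, and assess protection from the proportion infected and the oocyst counts within each feed.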